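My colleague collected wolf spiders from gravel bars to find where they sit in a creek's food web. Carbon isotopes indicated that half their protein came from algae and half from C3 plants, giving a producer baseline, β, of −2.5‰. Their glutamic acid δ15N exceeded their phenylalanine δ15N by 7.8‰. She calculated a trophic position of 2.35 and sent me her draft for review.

The usual calculation assigns 7.64‰ to every feeding step, but a spider's own step seems to contribute only about 1.9‰. Most of that level therefore goes uncounted. She should remove the spider's contribution from the amino acid difference, Δ, and credit it as one whole level:

TP = 2 + (Δ − β − 1.89) / 7.64

Her 2.35 becomes 3.10, which suits a predator eating mostly herbivores. Because the spider value is still provisional, she should also analyse local prey with the ordinary equation and see whether they fall about one level lower.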